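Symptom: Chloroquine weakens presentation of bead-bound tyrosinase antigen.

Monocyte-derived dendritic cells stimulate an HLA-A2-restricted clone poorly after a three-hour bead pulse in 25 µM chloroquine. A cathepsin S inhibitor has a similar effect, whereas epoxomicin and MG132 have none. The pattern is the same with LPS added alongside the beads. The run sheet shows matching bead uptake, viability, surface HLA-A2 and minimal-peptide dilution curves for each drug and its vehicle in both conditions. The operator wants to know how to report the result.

This pattern supports endosomal processing, and it can be analyzed in the ordinary way.

A chloroquine result is ambiguous when the drug reduces surface MHC-I, because T cells may then respond poorly even though processing is intact. A single high dose of control peptide can miss that loss. Here, the run sheet shows unchanged HLA-A2 and unchanged responses along the peptide dilution curve. The cells can still display the epitope, so there is no reason to redesign the experiment.

1. Subtract the matching no-antigen background from each T cell response, so that spontaneous activation is not counted as presentation.
2. Calculate percent inhibition for each donor as 100 × (1 − response with drug / response with vehicle). Use the vehicle from the same activation state.
3. Plot the paired values and treat donors as the biological replicates. Keep resting and LPS-treated cells in separate panels. TLR4 stimulation can alter the route for some antigens, but these two conditions agree.
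4. Read the inhibitors together. Chloroquine sensitivity points to a need for acidic compartments, and cathepsin S inhibitor sensitivity points to an endosomal protease. The proteasome inhibitors give no evidence of a proteasome requirement at the doses used.
5. Present the existing uptake, viability, HLA-A2 and peptide data beside the main result, so that readers can see why the inhibition is attributed to processing.
6. State the conclusion directly: "Cross-presentation was sensitive to inhibition of acidification and cathepsin S, with or without LPS, supporting a vacuolar processing route."

As with any inhibitor experiment, the conclusion applies to the antigen format and cells that were tested. A soluble or receptor-targeted form of the same antigen could travel differently and would need its own panel. The present run is ready to write up.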